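A quick look at one mutant of the yeast kinase Cdc5 would suggest that it hardly needs its docking site to reach chromosomes. With two phosphate-gripping residues changed, much of it still arrives. Yet disrupting the surrounding cleft nearly abolishes recruitment, so the first mutant was possibly still holding on.

Imaging staff can be similarly misled when scanner noise is unchanged by switching off the room lights. The lighting may interfere in both states, probably because its electronics remain powered. Only cutting the circuit at the breaker gives a trustworthy reference.

In each case something supposedly disabled keeps enough activity to make its contribution seem unimportant.

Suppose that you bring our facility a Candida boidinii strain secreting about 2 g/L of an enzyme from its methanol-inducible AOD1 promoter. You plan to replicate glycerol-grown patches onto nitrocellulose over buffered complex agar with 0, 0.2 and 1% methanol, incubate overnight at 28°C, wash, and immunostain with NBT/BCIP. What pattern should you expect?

Withholding methanol corresponds to the mild mutation or the wall switch, since the machinery remains in place. The mechanisms differ, but here too a remnant could loom large, given hours of collection and an amplified stain. Your zero could be dark, making methanol appear irrelevant.

In Pichia, sparse evidence indicates that a strong AOX1-driven secretor can stain fully from 0 to 1% methanol, with a visible transition, near 0.05–0.2%, only for a weak secretor. We suspect that your strain will also be dark throughout, but ask you to pilot it. Include an empty-vector strain, your equivalent of the breaker, and house methanol-free plates separately. That control should stay pale, although it cannot restore contrast among saturated patches. To measure induction, bring us supernatants from cultures of equal density for a dilution series on a Western blot.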